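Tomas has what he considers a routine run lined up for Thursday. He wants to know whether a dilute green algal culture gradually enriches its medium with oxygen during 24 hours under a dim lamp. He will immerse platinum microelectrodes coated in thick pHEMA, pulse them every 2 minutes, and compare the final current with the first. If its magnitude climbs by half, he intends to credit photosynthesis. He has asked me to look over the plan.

Sampling densely and trusting any increase is what most of us would try, since depletion and fouling both lower a signal. But in air-saturated buffer, these sensors gain roughly two thirds in a day when pulsed every 2 minutes, with no change in oxygen. Tomas could get his hoped-for result without any algae.

My main request is that he read hourly, which reduces drift in buffer about twentyfold and still resolves a day-long trend. In a culture he should allow for drift either way, particularly as protein fouling costs these sensors sensitivity even on an hourly schedule.

He should soak them in phosphate-buffered saline (PBS) for at least a day, and take each point as the mean of the last 5 seconds of a 20-second pulse at −0.5 V against Ag/AgCl. Measurements in air-saturated PBS before and after will show the net sensitivity change.

I recommend running on Thursday at one reading an hour, and crediting the algae only with a rise clearly larger than that change.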